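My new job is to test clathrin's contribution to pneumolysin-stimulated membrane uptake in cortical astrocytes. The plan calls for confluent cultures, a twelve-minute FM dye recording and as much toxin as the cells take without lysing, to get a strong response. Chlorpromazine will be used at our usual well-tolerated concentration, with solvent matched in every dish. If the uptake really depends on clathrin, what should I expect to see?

I can dismiss a solvent artefact, since every dish gets the same amount.

What catches my eye is that one treatment uses up the cells' whole safety margin, and then another is added. Cells with nothing in reserve can be hurt by something ordinarily mild, and a measurement designed for intact cells may start reporting their injuries.

Here the toxin spends the margin, and the addition is a drug that lodges in membranes. Leaking dye or repair-driven uptake might then keep fluorescence high, though that mechanism is conjecture. So I could see no reduction even if clathrin is essential, and discard a correct hypothesis.

The little that is known about this pair in glia points that way: chlorpromazine blocks endocytosis with low pneumolysin, but with more it increases cytotoxicity and doesn't block. I'll therefore add half, a quarter and an eighth of the planned dose, each with vehicle, single treatments and the combination. I'll score the propidium iodide-positive fraction within the same twelve minutes. I should expect an interpretable drop only where toxin still stimulates uptake, fewer than about 5% of cells stain, and chlorpromazine leaves that fraction unchanged.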